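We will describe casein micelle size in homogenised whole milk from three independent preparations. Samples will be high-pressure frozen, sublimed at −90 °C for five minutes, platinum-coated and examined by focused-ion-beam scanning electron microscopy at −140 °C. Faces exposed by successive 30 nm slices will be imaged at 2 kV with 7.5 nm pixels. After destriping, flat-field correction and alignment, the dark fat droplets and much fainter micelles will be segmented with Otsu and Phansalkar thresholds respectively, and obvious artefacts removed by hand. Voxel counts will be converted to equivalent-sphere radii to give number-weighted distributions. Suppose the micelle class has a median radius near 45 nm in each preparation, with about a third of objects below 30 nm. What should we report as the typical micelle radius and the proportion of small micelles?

The micelles are faint features in an insulating specimen, and the platinum coat does not cover freshly milled faces. Charging around fat droplets can therefore produce halos and speckle with contrast similar to that of micelles. Phansalkar thresholding is designed to pick up faint local features and may accept these patches, while destriping and manual cleaning will not reliably remove them.

This could materially change our numbers. A particle of 30 nm radius is only eight pixels wide and about two slices deep, so smaller ones are hard to verify by shape. In a number-weighted distribution, each false speck counts as much as a large micelle. If all objects below 30 nm were spurious, the true median would lie at about the 67th percentile of the present distribution. Agreement between preparations cannot exclude this, because they share the imaging conditions. Nor can we simply discard these objects, since small micelles exist and homogenisation puts real casein on droplet surfaces.

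We will therefore plot small-object density against distance from droplets, check whether it follows the scan direction, and reimage selected faces with a rotated scan and lower dose. Real particles should stay in place. We will also process micelle-free milk ultrafiltrate containing washed fat droplets to estimate false detections.

Until then, 45 nm will be reported only as the provisional, possibly low, median of segmented objects, and one third will not be quoted as the proportion of small micelles.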